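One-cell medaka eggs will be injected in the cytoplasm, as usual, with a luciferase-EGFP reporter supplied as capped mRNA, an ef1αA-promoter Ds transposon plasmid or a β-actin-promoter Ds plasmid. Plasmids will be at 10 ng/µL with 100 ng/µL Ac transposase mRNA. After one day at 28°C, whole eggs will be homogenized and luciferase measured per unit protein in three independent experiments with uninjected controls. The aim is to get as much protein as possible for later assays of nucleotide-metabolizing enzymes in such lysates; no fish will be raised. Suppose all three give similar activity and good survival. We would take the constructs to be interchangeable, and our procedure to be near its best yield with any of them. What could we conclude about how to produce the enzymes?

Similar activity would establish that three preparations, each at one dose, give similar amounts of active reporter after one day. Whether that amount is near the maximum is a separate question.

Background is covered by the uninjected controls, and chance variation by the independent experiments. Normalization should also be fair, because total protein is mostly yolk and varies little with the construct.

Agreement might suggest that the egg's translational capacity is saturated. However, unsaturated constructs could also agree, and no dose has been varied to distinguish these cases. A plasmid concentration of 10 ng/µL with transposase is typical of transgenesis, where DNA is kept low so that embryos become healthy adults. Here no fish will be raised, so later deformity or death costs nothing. The same fact calls into question another habit inherited from transgenesis, which is where the needle goes. Cytoplasmic injection serves to get material into the embryo's cells. These lysates are made from whole eggs, however, so protein produced in or around the yolk counts equally. All three groups share one injection site, and promoters that tie in the embryo need not tie elsewhere.

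That makes the yolk worth testing, although it does not predict whether expression there will be better or with which construct. The answer is empirical. In medaka, the ef1αA plasmid injected into yolk tends to give roughly three times the one-day activity of cytoplasmic injection, at a modest cost in survival, while the β-actin plasmid and mRNA gain little or nothing. Strong ef1αA activity in the yolk syncytial layer is a possible explanation, but it is unproven.

The tie would therefore apply only to cytoplasmic injection and would establish neither interchangeability nor best yield. The production method should be yolk injection of the ef1αA plasmid at 10 ng/µL with 100 ng/µL Ac mRNA, harvested at one day. Because the evidence is limited, the three constructs should first be compared at both sites, scoring lysate activity and counting losses.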